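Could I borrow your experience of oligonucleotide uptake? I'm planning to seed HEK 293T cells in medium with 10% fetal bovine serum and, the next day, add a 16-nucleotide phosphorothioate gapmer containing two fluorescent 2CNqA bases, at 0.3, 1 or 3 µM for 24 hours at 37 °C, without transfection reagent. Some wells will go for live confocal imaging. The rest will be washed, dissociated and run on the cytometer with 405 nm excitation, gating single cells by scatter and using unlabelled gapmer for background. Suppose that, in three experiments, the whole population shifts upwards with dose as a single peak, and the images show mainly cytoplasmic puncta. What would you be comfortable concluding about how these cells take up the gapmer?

The signal begins as fluorescent bases within a gapmer in serum-containing medium. Nucleases could release labelled fragments there or inside cells, and neither instrument would distinguish them from intact strands. Phosphorothioate gapmers are generally stable over 24 hours, however, and breakdown would have to be extensive to account for the pattern. Most of the signal probably represents oligonucleotide.

At the plasma membrane, the gapmer could bind, be endocytosed or leak into injured cells. Leakage would tend to produce a separate, very bright population with diffuse and strongly nuclear fluorescence, because free phosphorothioate oligonucleotides accumulate in nuclei. To explain a single shifting peak, injury would have to affect nearly every cell while still producing puncta. That is unlikely at 0.3 to 3 µM without transfection reagent.

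Washing and dissociation then remove free material and much of the surface-bound pool. Some surface signal may reach the cytometer, but if it dominated, confocal sections would show outlined cells. The cytoplasmic puncta instead place most visible material inside, probably in endosomes and lysosomes, while the unlabelled gapmer accounts for autofluorescence at 405 nm. The final intensity reflects what remains after uptake and recycling, weighted by the dye's local brightness, so it is a relative measure of accumulation. A small cytosolic or nuclear pool could go unseen.

It is reasonable to conclude that these cells take up the gapmer without assistance, in a dose-dependent manner and across essentially the whole population, with no evident separate non-uptaking subset. The distribution is consistent with endocytosis and predominantly vesicular retention at 24 hours. Identifying the compartments or entry route would require markers or perturbations, and showing productive delivery would require a knockdown measurement.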